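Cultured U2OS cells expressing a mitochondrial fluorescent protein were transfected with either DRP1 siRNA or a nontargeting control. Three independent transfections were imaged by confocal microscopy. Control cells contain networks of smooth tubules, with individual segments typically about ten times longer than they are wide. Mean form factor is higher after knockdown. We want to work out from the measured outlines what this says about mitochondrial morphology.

Segmentation turns each mitochondrion into an outline with perimeter P and area A. A circle satisfies P² = 4πA, so F = P²/(4πA) measures departure from a circle.

Model a tubule as a rectangle with semicircular ends, with width w and total length kw. Then:

P = w[2(k − 1) + π]

A = w²[(k − 1) + π/4]

Width cancels, leaving:

F = [2(k − 1) + π]² / (4π[(k − 1) + π/4])

For k = 1, 3, 10 and 20, F is approximately 1, 1.5, 3.6 and 6.8.

Ambiguity arises when controls lie near k = 1. A dot pinching into two equal touching circles moves from 1 to 2, so independent sizing is needed to distinguish division from lengthening.

These controls are tubules near k = 10. Breaking them shortens the pieces and lowers F, while joining them raises it. The conventional interpretation therefore holds.

Calculate F per object, average by cell, and compare conditions using transfections as replicates. A reproducible increase supports a more elongated or interconnected network after knockdown.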